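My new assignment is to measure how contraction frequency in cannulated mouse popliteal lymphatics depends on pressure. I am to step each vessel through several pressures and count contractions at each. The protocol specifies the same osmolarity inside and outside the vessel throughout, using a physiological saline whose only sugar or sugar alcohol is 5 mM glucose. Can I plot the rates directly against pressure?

Lymphatic contraction rates reflect which sugars are in the bath as well as its osmolarity. Sorbitol slows rat diaphragm vessels at constant osmolarity, and 23 mM glucose slows mouse popliteal ones relative to 5 mM. That matters when a buffer contains sorbitol or is rich in glucose.

Mine has just 5 mM glucose, the reference level itself, and its composition never changes. Neither cause is present. I'll equilibrate as usual, run the pressure steps and plot contractions per minute directly against pressure.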